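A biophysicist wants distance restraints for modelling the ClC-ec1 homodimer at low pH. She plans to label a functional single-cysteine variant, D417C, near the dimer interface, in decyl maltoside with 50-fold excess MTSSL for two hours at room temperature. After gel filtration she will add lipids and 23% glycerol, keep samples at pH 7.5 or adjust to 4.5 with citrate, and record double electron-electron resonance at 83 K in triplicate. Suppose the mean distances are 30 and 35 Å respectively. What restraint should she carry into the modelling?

This method was largely established on soluble proteins carrying two labels, and it relies on isolated spin pairs on a folded protein trapped in a frozen glass. Your homodimer supplies one pair, and glycerol provides the glass. Added lipid could crowd dimers together, but random neighbours mainly contribute background and are unlikely to create a defined distance near 35 Å.

The method also assumes that the protein tolerates labelling and the sample conditions, so I considered whether an interface label plus acid might irreversibly damage it. That would have to affect much of the sample to account for the shift. However, D417C is functional, MTSSL labelling is mild, and pH 4.5 is a normal working condition for this acid-resistance transporter, with lipid adding stability. Dissociation or unfolding would tend to weaken the modulation or greatly broaden the distribution, and nothing you describe suggests either.

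Carry about 35 Å into the low-pH model as the distance between the nitroxides at position 417 in the two subunits, with 30 Å as the pH 7.5 reference. Model the labels explicitly with a rotamer library and fit the measured distribution, or allow roughly 2 to 3 Å around the mean. The 5 Å increase describes label separation, so it should not be imposed directly on the Cα atoms.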